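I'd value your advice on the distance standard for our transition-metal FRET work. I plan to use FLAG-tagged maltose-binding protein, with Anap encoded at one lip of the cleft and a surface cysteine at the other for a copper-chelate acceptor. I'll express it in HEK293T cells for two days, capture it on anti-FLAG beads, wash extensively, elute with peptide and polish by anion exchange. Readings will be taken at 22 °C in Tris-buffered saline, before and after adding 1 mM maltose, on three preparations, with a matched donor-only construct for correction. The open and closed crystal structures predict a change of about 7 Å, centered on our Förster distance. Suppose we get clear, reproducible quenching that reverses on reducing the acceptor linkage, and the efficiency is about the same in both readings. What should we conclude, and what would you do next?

An unchanged efficiency would not yet count against the method, because nothing in the design establishes that the protein is open before you add maltose. Reversible quenching shows that the acceptor is attached and within range, and the donor-only construct handles direct effects of maltose on Anap. Incomplete labeling or truncated protein would shrink the response, but should not erase it when quenching is clear. A 7 Å movement centered on the Förster distance should be large, and although probe orientations could absorb some of it, complete cancellation would be unlucky.

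The risk I take most seriously is that the protein has already found a ligand. It spends two days in cells that make glycogen, then sits in a lysate where glycogen can break down into maltooligosaccharides, which it binds tightly. Your washes and anion exchange argue against carryover of simple maltose, which dissociates quickly. They are less conclusive for longer glucans, or wherever concentrated protein can recapture released sugar. Occupied protein would give a closed distance in both readings, and all three preparations would agree because they share the same history. I cannot be sure of this, since a cleft obstructed by the labels would also ignore maltose.

Your existing numbers can help separate these possibilities. Efficiency well above one half, near the closed prediction, would favor a cleft that is already shut. A low value would be more ambiguous, since either an open cleft or poor labeling could produce it.

I would conclude that you have distance-range quenching but no validated standard, with preloaded protein as the leading suspect. Next, put an affinity-weakening binding-site mutation such as W340A into both constructs, purify them as before, and titrate maltose into the tens of millimolar to establish saturation. Lower starting efficiency that rises to your present value would support that explanation and give you a usable standard. If it stays flat, move the labeling sites.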